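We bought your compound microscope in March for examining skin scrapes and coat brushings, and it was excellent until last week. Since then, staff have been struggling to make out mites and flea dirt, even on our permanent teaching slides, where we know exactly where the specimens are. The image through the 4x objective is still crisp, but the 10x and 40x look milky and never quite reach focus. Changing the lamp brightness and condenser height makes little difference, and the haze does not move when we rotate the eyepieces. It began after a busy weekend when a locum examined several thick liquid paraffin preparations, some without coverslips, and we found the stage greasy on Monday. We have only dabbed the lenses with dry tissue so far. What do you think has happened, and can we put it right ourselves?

Almost certainly there is liquid paraffin on the 10x and 40x front lenses, which you can usually clean off yourselves. The 4x sits high enough to escape, and dry tissue only smears oil.

1. Unscrew both objectives and inspect the tips with a magnifier.
2. Blot with lens tissue, then wipe from the centre outwards with fresh tissue barely moistened with lens cleaner or isopropanol. Repeat several times, without soaking or dismantling them.
3. Clean the stage, condenser top and teaching slides so the oil doesn't return.
4. Recheck a teaching slide, coverslip upwards.

If haze persists after two or three cleanings, oil has probably seeped inside, most likely in the 40x, so contact us about servicing or replacement. In future, coverslip every preparation and keep mounts thin.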